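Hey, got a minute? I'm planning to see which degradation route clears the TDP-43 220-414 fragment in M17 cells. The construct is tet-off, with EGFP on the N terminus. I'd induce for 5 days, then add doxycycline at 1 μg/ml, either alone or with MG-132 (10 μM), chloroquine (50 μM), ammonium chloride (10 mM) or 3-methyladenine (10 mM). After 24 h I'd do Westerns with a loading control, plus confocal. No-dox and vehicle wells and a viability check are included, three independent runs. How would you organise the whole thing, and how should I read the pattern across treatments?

I'm thinking about what a shut-off chase was built for: soluble proteins that extract completely and disappear faster than cells divide. After five days, some of this fragment will be in inclusions, so movement into a discarded pellet could look like degradation. That could be substantial, but whole-cell lysis in SDS/urea deals with it. Division can also dilute the fragment, at most roughly twofold in a day, while toxic inhibitors slow that dilution. I'd therefore track total fragment per well alongside the loading-normalised signal.

The method also assumes that the tag is a passenger. Could EGFP itself send the fusion to the proteasome? It would need a turnover rate comparable to the fragment's, but ordinary EGFP is tightly folded and has a half-life of roughly a day or more. Brisk clearance would be much more plausibly driven by the fragment, so I wouldn't redesign for that.

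I'd split one induced culture across all conditions, harvest a time-zero sample, and add doxycycline and inhibitors together. A 6 or 12 h harvest would help if MG-132 hurts viability by 24 h. I'd blot total lysate and soluble and insoluble fractions, quantifying the intact fusion, with ubiquitin conjugates, LC3-II and p62 to check drug action. Parallel coverslips would give diffuse signal and inclusion counts.

I'd run it, and read each drug by how much of the loss with doxycycline plus vehicle it prevents. Strong rescue by MG-132 with little from the others, which is my expectation, means mainly proteasomal clearance. Rescue by both chloroquine and ammonium chloride indicates lysosomes, with 3-methyladenine supporting macroautophagy, although a negative with that drug alone says little. Rescue by both classes suggests shared clearance. Persistent inclusions with fading diffuse signal would mean the aggregated pool clears more slowly.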